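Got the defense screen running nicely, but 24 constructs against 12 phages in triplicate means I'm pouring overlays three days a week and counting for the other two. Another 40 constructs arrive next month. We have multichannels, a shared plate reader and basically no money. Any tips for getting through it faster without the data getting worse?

Switch to spotted dilutions, and save full overlays for confirming hits.

1. Make eight tenfold dilutions of each phage in one 96-well plate, and use it for every strain that day.
2. Multichannel 2 to 3 microliters onto a lawn in a rectangular plate, or two square ones. All 64 constructs then need 64 rectangular plates per replicate. Dry lawns for 20 minutes so spots don't merge.
3. Include empty vector every session, plus a known positive.
4. Photograph everything, count only the dilution with separate plaques, and note plaque size. Read fast phages early.
5. Screen twice from independent colonies on different days. Do full triplicates only for roughly tenfold drops, smaller plaques or disagreements.

First rerun a few constructs you've already measured, including a weak hit, to check agreement. Don't score clearing without individual plaques as successful infection, since concentrated phage can kill without replicating.

Even consistent plaque counts can miss reduced phage yield, so use the reader overnight for all pairs at an MOI near 0.01 (about ten plates). Before ranking constructs or calling pairs weak or negative, sample those infections before the control titer plateaus and spot diluted supernatants on a defense-free lawn to compare yields. Until then, record negatives as "no reduction in plating efficiency."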